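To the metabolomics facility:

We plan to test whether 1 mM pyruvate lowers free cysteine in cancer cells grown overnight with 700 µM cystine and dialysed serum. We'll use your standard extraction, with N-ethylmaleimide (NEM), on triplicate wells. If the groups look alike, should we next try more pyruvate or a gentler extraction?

First consider whether two things could produce your one signal, since their sum will overstate the one you want. Sludge tests overrate polymer biodegradation this way, counting all vanished dissolved carbon although some probably just sticks to surfaces.

Your second source is 2MTDC, pyruvate's reversible adduct with cysteine. It surrenders cysteine as NEM reacts, so successful sequestration could look like failure at either dose.

Going gentler won't help, as even 0.5 mM NEM recovers bound cysteine. Send us wells extracted in NEM-free 80% methanol. We'll measure 1DC and 3GC, irreversible conjugates formed with triose phosphates in living cells, as relative surrogates for free cysteine. Provided the triose phosphates are stable, look for both conjugates to fall while 2MTDC rises.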